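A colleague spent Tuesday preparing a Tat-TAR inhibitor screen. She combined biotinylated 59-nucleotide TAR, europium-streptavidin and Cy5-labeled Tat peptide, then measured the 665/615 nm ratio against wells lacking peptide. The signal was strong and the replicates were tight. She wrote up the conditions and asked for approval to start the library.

None of her controls shows that the signal can be displaced. Streptavidin on either partner can make Tat-TAR signal bright but largely nonspecific, hiding inhibitors, and long TAR retains signal without its binding bulge. Before approval, she should show that bulge-deleted RNA and arginine-substituted peptide each bring the ratio toward background, and that unlabeled wild-type partners compete while unlabeled mutants do not. If these checks fail, she should repeat them with FLAG-tagged peptide, europium anti-FLAG and a short Cy5 hairpin, accepting a weaker signal that inhibitors can remove.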